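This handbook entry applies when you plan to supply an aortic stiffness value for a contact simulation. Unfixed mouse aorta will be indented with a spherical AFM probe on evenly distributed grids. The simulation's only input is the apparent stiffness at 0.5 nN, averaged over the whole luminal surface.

1. Confirm the quantity requested. Mixing glycocalyx-covered and depleted patches misleads when you want the thickness or modulus of covered sites, because depleted ones fit shorter and stiffer. Here the target is the whole surface, so both belong in it.
2. Calculate apparent stiffness at 0.5 nN for every curve, since the value depends on load.
3. Reject only technically faulty curves, because dropping stiff patches would bias the result.
4. Average all remaining values without classifying them, and report the mean with its spread and load.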